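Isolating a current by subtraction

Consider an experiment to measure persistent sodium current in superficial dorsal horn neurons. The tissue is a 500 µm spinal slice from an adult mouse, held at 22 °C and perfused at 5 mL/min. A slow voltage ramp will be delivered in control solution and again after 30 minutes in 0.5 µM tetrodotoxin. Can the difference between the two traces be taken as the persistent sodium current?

It can. Subtraction underestimates a current when block is unfinished, which is a real concern for certain drugs in these slices. At 10 µM, ZD7288 can require well over an hour to eliminate most of Ih, and 10 µM riluzole leaves about a fifth of the persistent sodium current after an hour. The blocker here, however, is 0.5 µM tetrodotoxin, which does its job within 30 minutes in this tissue. Record the control ramp, apply the drug for the planned half hour, repeat the identical ramp, and subtract the second trace from the first.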